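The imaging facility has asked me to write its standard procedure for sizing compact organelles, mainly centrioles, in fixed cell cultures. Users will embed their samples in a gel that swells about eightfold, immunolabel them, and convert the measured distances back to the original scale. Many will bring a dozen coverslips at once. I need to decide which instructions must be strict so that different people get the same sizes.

The strictest line has to be the anchoring time. I will specify a separate incubation in 0.1% methacrolein at 37 °C lasting 7–10 minutes, ended by prompt removal and two or three PBS washes of 5 minutes each. Large batches must be staggered so that every coverslip stays within that interval.

Writing "at least an hour", as one might for other anchors, would build in a hidden error. Centrioles come out around 15% narrower by 20 minutes and a third narrower by three hours, yet the gel looks fully swollen. Someone dividing by eight could be measuring an organelle that grew only about five times. A hurried three minutes also gives small rings.

I will require a scale check as well. Users should average about 20 end-on centrioles at one axial position, divide by an independent native diameter for that marker, and confirm agreement with their gel factor. Support for the timing is thin and comes from centrioles, so other targets and fixatives need recalibration. I cannot promise it for tissue.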